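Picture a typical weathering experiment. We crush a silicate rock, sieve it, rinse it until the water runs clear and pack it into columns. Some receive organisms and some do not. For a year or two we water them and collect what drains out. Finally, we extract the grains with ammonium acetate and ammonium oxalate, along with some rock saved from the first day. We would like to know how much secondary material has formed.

Which sample will yield more? It can easily be the saved one, particularly with basalt. We infer, without direct proof, that crushing leaves cracks, fresh faces and dust that survive rinsing but lose their reactivity during leaching. Final minus initial therefore means material gained minus background lost, and the answer can fall below zero while precipitates are growing. Skip the subtraction, and you count primary rock as product.

So what do you report? Extract everything alike. Subtract the reagent blank from each molarity, multiply by extract volume, and scale from subsample dry mass to column dry mass. Put the initial and final extractable pools side by side.

Now for the step that matters most. Judge your organisms against replicated columns leached just as long without them. That difference is a relative treatment effect.

Keep a separate account of leachate export, less inputs, plus biomass uptake. That is your minimum release, and adding a negative extraction difference would erase real dissolution. As for secondary minerals, leave the question open unless element ratios and grain surfaces give independent evidence.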